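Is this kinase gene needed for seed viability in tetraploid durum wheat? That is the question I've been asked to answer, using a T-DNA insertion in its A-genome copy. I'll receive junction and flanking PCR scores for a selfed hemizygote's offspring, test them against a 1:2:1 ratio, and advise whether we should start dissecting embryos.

Miscalled homozygotes would look like lethality. At one Camelina site, homozygotes give a wild-type-sized band from a related locus, although hemizygous siblings read on target. Durum needs checking too.

If homozygotes seem scarce, I'll have each two-band plant's flanking product sequenced and compared with its junction's genomic sequence. Off-target reads mean new primers and rescoring before any ratio test. If a dozen or more carriers all match, with no homozygotes, that suggests an abnormal insertion without showing the kinase is essential. I'll then try another insertion before recommending dissections.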